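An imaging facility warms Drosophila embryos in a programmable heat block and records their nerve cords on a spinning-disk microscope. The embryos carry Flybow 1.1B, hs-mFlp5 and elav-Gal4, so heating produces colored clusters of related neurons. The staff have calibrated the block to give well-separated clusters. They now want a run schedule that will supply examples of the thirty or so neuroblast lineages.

A clone contains only the descendants of the cell that switched. Judging indirectly from recovered clones, switching happens once a neuroblast delaminates, often after its first division. It follows that, whatever supplies the heat, an early pulse undersamples late-delaminating neuroblasts, while a late pulse misses the older progeny of early ones.

Coverage therefore requires two cohorts, each heated once. Use stages 5–8 for early lineages and stage 11 for late ones, and check by tallying lineages per cohort. Because a division often precedes the switch, expect many clones to lack their first-born cells.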